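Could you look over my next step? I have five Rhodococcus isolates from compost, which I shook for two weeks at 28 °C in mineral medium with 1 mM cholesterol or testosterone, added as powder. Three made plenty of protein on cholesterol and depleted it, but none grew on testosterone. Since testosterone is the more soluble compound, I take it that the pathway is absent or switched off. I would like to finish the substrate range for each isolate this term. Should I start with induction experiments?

A negative steroid culture can reflect how the compound was delivered, and the delivery that works depends on both the strain and the steroid. An isolate can grow on plain cholesterol yet need a carrier for testosterone, despite testosterone's greater solubility. This is known from only a few actinobacteria and the mechanism is unsettled, but you should check it before studying induction.

Begin by growing each isolate on a substrate it likes, with 0.5–1.5% methyl-β-cyclodextrin or 0.05–0.5% tyloxapol, and choose levels that it tolerates.

Then comes the part that matters most. Take all seven negative pairs, five on testosterone and two on cholesterol, and test them with each carrier separately, alongside fresh flasks without carrier. Keep the steroid at 0.5–1 mM. Please use both carriers, because either can succeed where the other fails. Do not drop a pair because you cannot find its gene cluster.

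For each condition, include inoculated medium without steroid and uninoculated medium with steroid. Calculate net growth as protein with steroid minus protein without it, and fraction removed as 1 − (steroid in culture ÷ steroid in uninoculated medium). Extract the whole culture, solids included, and inspect the chromatograms for products.

If a pair is still negative, supply an additional substrate that the isolate grows on and repeat all three conditions. Some cultures need both extra food and a carrier before they remove a steroid.

Claim sole-carbon use wherever net growth and removal coincide without that extra food. A single delivery condition is enough if the result repeats. List complete removal without demonstrated growth on the steroid separately, and do likewise for conversion to accumulating metabolites. Put the conditions beside every result, and describe the remainder as not detected under the conditions tried. Those remaining pairs are the ones worth investigating for induction or missing enzymes.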